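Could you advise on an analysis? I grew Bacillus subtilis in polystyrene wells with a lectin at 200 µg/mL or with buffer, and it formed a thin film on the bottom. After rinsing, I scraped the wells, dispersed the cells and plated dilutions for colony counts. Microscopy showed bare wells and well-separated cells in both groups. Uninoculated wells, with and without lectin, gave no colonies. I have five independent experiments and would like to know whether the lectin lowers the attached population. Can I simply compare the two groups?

Yes, the ordinary paired comparison is right. Added protein needs special thought when biofilm is measured with crystal violet. There it can retain more dye in sterile wells than in cultures, so subtracting a protein-only blank can suggest inhibition that never occurred. You counted colonies, and lectin left on plastic cannot form a colony. Your uninoculated wells serve as sterility checks and leave nothing to subtract.

First, calculate colony-forming units per well as colonies multiplied by the dilution factor and the recovery volume, divided by the volume plated. Take log10 values and average the replicate wells for each condition within each experiment.

Next, subtract the buffer mean from the lectin mean to obtain five differences. Plot them, run a paired t test on the log means, and give the mean difference with its 95% confidence interval. Raising ten to those values gives the ratio of treated to control counts and its interval.

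Your microscopy addresses unequal recovery and clumping, so report that ratio as the change in culturable attached cells.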